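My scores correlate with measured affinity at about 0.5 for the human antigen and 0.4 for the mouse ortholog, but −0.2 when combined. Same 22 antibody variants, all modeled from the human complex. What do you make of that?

This looks like Simpson's paradox: the scores track affinity within each species, but an offset between species runs the wrong way and reverses the pooled trend. Plot score against log KD, colored by species, and you should see two clouds, with the weaker-binding species scoring better.

There are three likely sources of the offset:

- Modeling bias is my first bet, since the mouse antigen inherits the human backbone and pose. Relax both complexes identically and inspect per-residue energies at the substituted positions. If a few dominate, rebuild from a mouse structure or prediction. The model builder itself can also leave an offset that survives minimization and averaging. Before changing scores, rebuild both sets with a second builder (Rosetta, if you used Modeller), keeping the template and minimization the same and averaging about 20 models per variant. It may not help, so check whether the offset shrinks and each species' correlation holds or improves.
- The score may include the antigen's internal energy, which isn't comparable between sequences. Use the complex minus the separated partners, with matching construct boundaries.
- The measurements may be offset, for example by avidity if only one antigen is an Fc fusion. If formats differed, remeasure a few variants side by side in a monovalent assay.

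For now, report each species separately. To pool them, subtract the parent antibody's score and log KD within each species. This tests mutation effects, but won't validate predictions of species preference, which you should measure.

With 22 variants, the correlations are also uncertain, with 95% intervals of roughly 0.1 to 0.8 for human and zero to 0.7 for mouse. Check that they survive dropping the most extreme variant before using them for coarse prioritization.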